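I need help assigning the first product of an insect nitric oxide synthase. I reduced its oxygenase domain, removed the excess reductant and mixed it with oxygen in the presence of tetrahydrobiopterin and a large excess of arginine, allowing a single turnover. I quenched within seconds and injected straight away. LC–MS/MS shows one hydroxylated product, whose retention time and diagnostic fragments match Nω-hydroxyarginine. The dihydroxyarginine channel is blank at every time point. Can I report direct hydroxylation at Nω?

Yes, you can. A monohydroxyarginine becomes ambiguous when the reaction has already made Nδ,Nω-dihydroxyarginine, which can lose a hydroxyl on standing and leave an isomer the enzyme never produced. Your design allows only one turnover on arginine, so there is no second hydroxylation to undo. The Nω compound also appears within seconds with no dihydroxy product before it. Storing and remeasuring these samples would add nothing to the assignment.

Finish the analysis in the ordinary way. Show the retention time and fragment ratios beside those of the authentic standard, including the fragments that distinguish Nω from Nδ substitution. Check a no-enzyme blank and a sample quenched before oxygen addition for background. Quantify the product against a calibration curve with an internal standard, and report the yield per heme across independent replicates. Expect no more than about one product per heme under these conditions.

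Then draw a solid arrow from arginine to Nω-hydroxyarginine. That is also the established first step for nitric oxide synthases.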